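An unchanged current might persuade a chemist that a sensor has bound nothing. Some polymer-coated electrodes detect molecules because binding obstructs a dissolved probe. Yet certain fast probes barely notice the coating, probably in part because they exchange electrons over longer distances, and their current stays high despite binding.

Honeybees offer a similar puzzle. Trained on a scent mixture, they may extend the proboscis equally often to ingredients that they learnt unequally. With a strong scent, even a faint memory probably suffices. In both cases, the signal seems to stay full while what supports it dwindles.

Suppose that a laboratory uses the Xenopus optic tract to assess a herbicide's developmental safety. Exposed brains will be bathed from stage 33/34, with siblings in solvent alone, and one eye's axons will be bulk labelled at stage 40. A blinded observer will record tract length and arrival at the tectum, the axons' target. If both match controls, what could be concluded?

These scores also need only part of the system to work, so substantial losses can leave them unmoved. Just as a weak memory can earn a bee's full response, a minority of axons can give a tract its full length and reach the tectum. The laboratory could conclude that some axons arrive, but declaring guidance intact might clear a harmful compound.

Guidance failure can stop many axons at the tract's mid-diencephalic turn while the rest proceed normally. To learn whether this herbicide does so, divide the greatest width beyond the turn by the width at the turn, measured perpendicular to the tract. Include every well-filled brain, even those with innervated targets, and look for ratios below those of sibling controls, which should be near 1.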